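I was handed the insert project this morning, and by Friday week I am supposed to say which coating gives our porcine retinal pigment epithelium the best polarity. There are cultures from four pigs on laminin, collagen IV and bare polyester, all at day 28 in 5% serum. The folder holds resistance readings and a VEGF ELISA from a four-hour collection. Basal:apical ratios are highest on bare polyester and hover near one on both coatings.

Picking bare polyester today could mean discarding well-polarized cultures, because four-hour VEGF ratios can look flat or even reversed on coatings. I need to see where a membrane marker sits.

I will stain cross-sections for bestrophin-1 and calculate (basolateral summed intensity/signal area) ÷ (apical summed intensity/signal area). Anything above one is correctly oriented. My ranking will follow the mean across pigs. If the surfaces differ less than the pigs do, I will choose on resistance, cell shape and culture success. The ELISA can support that choice, but cannot overturn it.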